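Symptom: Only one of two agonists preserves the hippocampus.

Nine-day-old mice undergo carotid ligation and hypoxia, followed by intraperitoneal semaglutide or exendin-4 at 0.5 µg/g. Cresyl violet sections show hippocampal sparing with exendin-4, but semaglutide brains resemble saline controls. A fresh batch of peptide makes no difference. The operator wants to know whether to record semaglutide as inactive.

Injury scores reflect protection minus harm, and here semaglutide can cause prolonged, sometimes fatal hypoglycaemia that exendin-4 does not. Before recording inactivity, count deaths and measure glucose in injured pups from each group before dosing and at 0.5, 2 and 24 hours. If it falls, give 2 mg/g glucose orally and recheck. Retest saline and single semaglutide doses of 0.25 and 0.5 µg/g, each with and without glucose. Masking is likely but unproven, so check whether glucose restores protection at 0.5 µg/g against saline plus glucose.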